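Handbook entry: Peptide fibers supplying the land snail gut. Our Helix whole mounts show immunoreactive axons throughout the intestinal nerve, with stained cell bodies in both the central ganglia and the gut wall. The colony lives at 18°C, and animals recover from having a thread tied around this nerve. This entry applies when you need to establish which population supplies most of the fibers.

Next-day fixation could show no difference and wrongly suggest that both populations contribute equally.

1. Fix snails three days after tying, and others earlier and later. Cool-kept Aplysia needs about three days, but that thinly supported timing may not transfer to Helix.
2. Stain untied nerves alongside, because comparing across the knot cannot separate loss from gain.
3. Look for fading, since disconnected axons probably degenerate and transport may produce no buildup. Ganglion-side loss implies mostly peripheral cell bodies, and gut-side loss implies central ones.
4. Treat unchanged staining as inconclusive, because fading may come later.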